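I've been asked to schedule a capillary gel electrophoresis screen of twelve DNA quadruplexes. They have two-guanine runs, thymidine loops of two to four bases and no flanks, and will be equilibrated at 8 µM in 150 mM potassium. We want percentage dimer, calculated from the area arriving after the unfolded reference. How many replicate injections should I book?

Before counting injections, I notice that a time window defines the species. Whatever else arrives in that window joins the total, and repetition only makes the wrong total more precise. The chromatographic peak for the metabolite 5PP-IP4 is like this: some remains without the enzymes that make it, probably because another compound elutes alongside.

My late window could likewise contain monomers, inflating the dimer percentage. On cold slab gels, loop topology alone puts anticlockwise two-tetrad chairs behind unfolded strands, among multimers. Whether our capillary matrix does so is only a suspicion.

I'll therefore book one pilot injection each, followed by strand counting for samples with late peaks. That means heating and cooling at 295 nm and 0.2°C per minute near 8 µM, imino NMR, and overnight D2O exchange. No hysteresis, several of eight peaks above 12.0 ppm and immediate exchange would together indicate a monomer. Separate tenfold dilutions of DNA and potassium should show whether multimers at NMR concentration recede towards our conditions. I'll set replicate numbers only for samples whose late peaks hold up as multistranded.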